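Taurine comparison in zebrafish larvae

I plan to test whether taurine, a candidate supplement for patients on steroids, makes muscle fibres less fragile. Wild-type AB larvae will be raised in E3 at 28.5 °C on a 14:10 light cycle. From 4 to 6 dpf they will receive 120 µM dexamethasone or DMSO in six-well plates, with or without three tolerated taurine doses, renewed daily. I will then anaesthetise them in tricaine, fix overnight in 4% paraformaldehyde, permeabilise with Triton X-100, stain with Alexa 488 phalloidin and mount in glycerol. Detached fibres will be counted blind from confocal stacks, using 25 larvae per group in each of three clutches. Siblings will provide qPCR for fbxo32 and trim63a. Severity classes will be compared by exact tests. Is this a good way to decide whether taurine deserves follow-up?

Taurine can show protection only if the steroid produces damage that the assay detects. Drug delivery is probably adequate, since dexamethasone enters larvae from the water, solutions are renewed daily and induction of fbxo32 and trim63a would confirm a response. Taurine uptake is less certain, but three tolerated doses are reasonable for an initial screen. Tricaine limits contraction at fixation, and phalloidin shows retracted fibres clearly, so preparation is unlikely to conceal substantial detachment.

The greater difficulty is the link between steroid action and the endpoint. Glucocorticoids mainly cause atrophy, reducing protein synthesis and increasing breakdown so that fibres become thinner. Detachment occurs when force exceeds the strength of a fibre's attachment to the myoseptum. Wild-type larvae have sound attachments, and at 4 to 6 dpf they swim only intermittently in undisturbed wells. Nothing in the plan loads the muscle heavily, so even weakened fibres could stay in place.

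The likely outcome is therefore almost no detachment in any group. The vehicle larvae would look healthy, the staining would be clean and qPCR would suggest that the model had worked. However, those genes report an atrophy programme and say little about mechanical failure. Nearly every larva would fall into the lowest severity class, and taurine could be dropped without having had any damage to prevent. Neither the three clutches nor the exact tests could recover that missing information.

Make one change before the full comparison: add a standardised mechanical challenge before fixation, such as electrical stimulation or swimming in methylcellulose, piloted to establish that dexamethasone causes clearly more detachment than DMSO. If no such gap appears, this model cannot decide whether taurine reduces steroid-induced fragility, and the result should not count against the supplement. It is quite likely that the unchallenged design would be uninformative. Whether loading will reveal fragility is less certain, which is why the pilot should come first.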